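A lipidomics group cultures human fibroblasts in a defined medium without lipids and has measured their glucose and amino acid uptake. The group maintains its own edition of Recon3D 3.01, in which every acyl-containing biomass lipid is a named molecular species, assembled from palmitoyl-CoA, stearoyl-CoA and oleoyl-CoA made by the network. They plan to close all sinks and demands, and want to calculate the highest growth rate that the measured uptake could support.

Maximise biomass in the ordinary way, with the measured uptake limits and no added reactions. The justification follows from mass balance.

At steady state, each metabolite's production equals its consumption, so S·v = 0, where S holds the stoichiometry and v the fluxes. If a gram of biomass contains c mmol of an acyl group, growth at rate μ requires a net supply of cμ. Therefore μ cannot exceed the maximum supply divided by c.

In stock Recon3D 3.01, biomass requires the generic groups Rtotal, Rtotal2 and Rtotal3. Without medium lipids or the default triglyceride source, their supply is zero, forcing μ to zero. That is when real acyl-CoAs must be pooled into Rtotal-CoA and the three forms linked reversibly.

This group's biomass uses named species instead. For each generic group, c is zero, so the restriction disappears, while the real chains already have synthesis routes.

Thus they can allow only medium components and oxygen, keep default secretion bounds, and maximise μ subject to S·v = 0. The shortest predicted doubling time is ln(2)/μ.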